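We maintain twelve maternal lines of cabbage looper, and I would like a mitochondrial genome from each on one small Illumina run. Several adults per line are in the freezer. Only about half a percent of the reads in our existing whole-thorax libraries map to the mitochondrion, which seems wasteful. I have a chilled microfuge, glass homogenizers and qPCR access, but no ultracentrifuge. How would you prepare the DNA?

Use three spins, and make your libraries from the third pellet. In moth thorax, a lot of nuclear DNA stays suspended at 1,000 × g and comes down at around 6,000 × g. That second pellet, which many protocols call mitochondrial, is no better than whole tissue and may be worse. All spins below last 10 minutes at 4 °C.

1. Dounce three thoraces from one line in 1 mL of cold 0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8. Put a little homogenate aside.
2. Remove cuticle and debris at 1,000 × g, and move the liquid to a clean tube.
3. Remove nuclear material at the intermediate force, provisionally 6,000 × g. **The supernatant is what you want.** Hold on to the pellet only as a check.
4. Centrifuge that supernatant at 13,000 × g and extract DNA from the resulting pellet.
5. Run qPCR for a mitochondrial gene and a single-copy nuclear gene on DNA from the homogenate and the last two pellets. For each, ΔCt = Ct(nuclear) − Ct(mitochondrial). Enrichment is E = 2^(ΔCt of pellet − ΔCt of homogenate).

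Tune step 3 before committing all twelve lines, because these settings come from a single species. Split a spare cleared homogenate four ways, use 2,000, 4,000, 6,000 and 8,000 × g, and finish each at 13,000 × g. Take the force with the highest final E that leaves enough DNA for a library. Expect weak separation at the lower two forces and loss of mitochondria at the highest.

Finally, predict the mitochondrial read fraction as Ep/(1 − p + Ep), where your baseline p is 0.005. The prediction can be optimistic, so sequence a pilot before pooling. A good preparation may give roughly a quarter mitochondrial reads, so allow for most reads still mapping elsewhere.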